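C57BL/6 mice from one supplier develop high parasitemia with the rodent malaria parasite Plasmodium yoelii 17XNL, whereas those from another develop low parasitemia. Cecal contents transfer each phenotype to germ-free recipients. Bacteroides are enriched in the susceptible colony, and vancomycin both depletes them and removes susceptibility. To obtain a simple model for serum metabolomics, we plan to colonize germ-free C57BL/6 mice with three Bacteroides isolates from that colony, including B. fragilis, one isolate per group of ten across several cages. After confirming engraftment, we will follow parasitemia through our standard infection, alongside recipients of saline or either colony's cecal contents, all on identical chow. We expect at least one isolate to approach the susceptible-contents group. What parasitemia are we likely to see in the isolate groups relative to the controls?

Let's see what would have to be true for one isolate to match the susceptible contents. The microbiota must cause the difference, the isolate must establish itself, Bacteroides must be the responsible group, and a single strain must be able to do the job with no other organisms present.

The transfers establish the first point, and they also show that mice raised germ-free can become susceptible. Engraftment doesn't worry me, since Bacteroides grow readily in an empty gut and you're confirming it. Identical chow and several cages per group deal with diet and cage effects.

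Are Bacteroides responsible, then? They're enriched, but two suppliers' colonies will differ in many organisms. Vancomycin depletes them, but it also hits a wide range of Gram-positive bacteria and disrupts the metabolism of the whole community. Both observations would look the same whether Bacteroides were the cause, one necessary partner or a bystander.

That leaves the last step with the least support. Even if they are necessary, everything that has transferred susceptibility so far has been a whole community. Bacteroides break down glycans and release sugars, acetate and succinate that other bacteria convert further. They can also deconjugate bile acids, but making the major secondary bile acids takes other organisms. Alone, they lose those partners and any effect they have by reshaping their neighbors, and high abundance won't replace either.

Could B. fragilis act directly on the host? Some strains have an immunomodulatory capsule, so it's possible, but nothing here links that activity to parasite control. And three isolates aren't three independent chances if they all lack the same partners.

So I'd expect them to stay near the saline group. Where will that sit? You haven't given a germ-free baseline, and it could be high if the resistant community actively protects. But losing susceptibility after an antibiotic fits more simply with the susceptible community adding something harmful, which points to a low baseline. Your saline arm will settle that.

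My expectation is that all three isolate groups will engraft well yet show fairly low parasitemia, near the saline and probably the resistant-contents recipients, and well below the susceptible-contents group. I'd base the metabolomics on the two sets of cecal-contents recipients, where you know the phenotype transfers.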